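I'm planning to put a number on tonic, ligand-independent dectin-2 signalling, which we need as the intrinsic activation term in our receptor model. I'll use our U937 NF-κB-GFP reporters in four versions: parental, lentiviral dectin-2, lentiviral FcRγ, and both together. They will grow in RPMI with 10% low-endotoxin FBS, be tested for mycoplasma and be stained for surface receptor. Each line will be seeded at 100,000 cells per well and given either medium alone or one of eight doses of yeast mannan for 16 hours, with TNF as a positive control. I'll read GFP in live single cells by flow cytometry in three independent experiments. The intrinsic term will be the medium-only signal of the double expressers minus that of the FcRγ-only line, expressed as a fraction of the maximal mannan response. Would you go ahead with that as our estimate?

Your medium-only wells contain no added mannan, but they may contain plenty of ligand. Ten percent FBS supplies roughly 4 mg/mL of protein. If just a thousandth of that carries suitable high-mannose glycans, you have several micrograms per mL of potential binding partners, and a low endotoxin grade says nothing about them. Soluble glycoproteins may cluster dectin-2 poorly, though, so I worry more about the cells themselves.

Assuming a flat 96-well plate, 100,000 U937 cells about 13 µm across will cover some 40% of the floor once they settle, and in round wells they will pile up. Many will spend 16 hours touching neighbours whose surfaces can present mannose-rich glycans in multivalent form. Glycans on the same membrane might engage the receptor too. Any resulting signal would need both dectin-2 and FcRγ, so it would survive your subtraction and be counted as intrinsic. If true tonic activity were 2% of maximum and this stimulation added another 4%, your parameter would be threefold too high.

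The other obvious concerns are well covered. The FcRγ-only line accounts for autofluorescence, reporter leak and the general response to trace endotoxin, while your testing and staining deal with mycoplasma and failed surface expression. None of these distinguishes an empty receptor from an occupied one. Nor would a brief switch to serum-free medium, since the cell glycans remain and ordinary GFP, with a half-life of about a day, carries over from the flask.

I can't tell how much of your signal will depend on binding, but I am confident this design can't tell either, so I wouldn't use that difference yet. I would add a fifth line expressing FcRγ with a dectin-2 whose sugar-binding EPN motif is disabled, and take its medium-only signal minus that of the FcRγ-only line, as a fraction of the wild-type mannan maximum. Compare mutant and wild type at matched surface staining, and confirm with your existing dose series that the mutant no longer responds to mannan. If the two baselines agree, your original estimate stands. If the mutant's is lower, it is the better intrinsic term.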